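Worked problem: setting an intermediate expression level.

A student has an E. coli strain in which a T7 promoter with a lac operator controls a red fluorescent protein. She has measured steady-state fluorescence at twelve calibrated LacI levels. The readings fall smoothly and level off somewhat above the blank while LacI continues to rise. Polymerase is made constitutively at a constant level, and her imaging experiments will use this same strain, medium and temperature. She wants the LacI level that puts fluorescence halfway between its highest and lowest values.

A fitted floor becomes misleading when it is carried to a different T7 core or polymerase level. The leak above background scales with drive, which is polymerase level divided by the core's activation constant, so predictions across such changes need a leak term proportional to drive.

Here the core and polymerase level are the same in the calibration and in the intended experiments. Drive never changes, and the floor really is a constant. The ordinary repression curve is therefore appropriate:

G = F + A / [1 + (R/K)^n].

G is fluorescence, R is the LacI level, F is the floor, A is the span and n is the steepness. Fit F, A, K and n to the twelve points, using log fluorescence so that the low readings count, and inspect the residuals. The plateau is trustworthy because LacI was still increasing along it.

The halfway output, F + A/2, occurs at R = K. She should read the corresponding induction setting from her LacI calibration and use it. No polymerase titration or additional core is needed.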